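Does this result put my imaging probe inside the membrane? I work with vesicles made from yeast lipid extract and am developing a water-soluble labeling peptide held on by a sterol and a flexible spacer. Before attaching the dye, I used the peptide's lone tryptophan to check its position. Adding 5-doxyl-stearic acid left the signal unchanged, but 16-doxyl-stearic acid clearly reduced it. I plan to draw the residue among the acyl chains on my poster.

For now, draw the sterol in the bilayer and the tryptophan at the surface, captioned "Working model; depth was not determined." A residue among the chains would ordinarily feel both quenchers. The label on carbon 16 wanders widely and probably visits the interface, where it can meet a water-exposed tryptophan.

The most useful next experiment is an acrylamide titration, once in buffer and once with vesicles. Excite at 290 nm and take the slope of unquenched over quenched fluorescence versus acrylamide concentration. Expect a surface residue to retain most of that slope and a buried one to lose most of it. Run the sterol-free peptide too, because a modest decrease needn't involve binding.

Then see whether vesicles make the emission brighter and bluer. Move the residue inward only if those changes accompany strong protection. You also need separate evidence of attachment, such as a saturating change in the di-8-ANEPPS excitation ratio, because detached peptide mimics surface exposure.

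This interpretation rests on limited work in POPC, so verify that your yeast membranes take up both spin labels.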